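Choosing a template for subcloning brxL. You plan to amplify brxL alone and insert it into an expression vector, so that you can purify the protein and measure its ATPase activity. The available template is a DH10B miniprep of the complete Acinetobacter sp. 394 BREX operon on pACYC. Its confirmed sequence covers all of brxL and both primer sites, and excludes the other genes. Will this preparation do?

Discarding the miniprep would confuse a sound template with a working defence system. Complete BREX assemblies from DH10B can harbour inactivating mutations, so plasmids meant for protection assays should go directly into a host that maintains the active operon and be sequenced in full. Here you will copy only brxL, whose sequence is confirmed. Damage in the other genes cannot enter that product, so neither a new host nor further template sequencing is needed. Amplify from this preparation with a high-fidelity polymerase, clone as usual and verify the finished insert.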